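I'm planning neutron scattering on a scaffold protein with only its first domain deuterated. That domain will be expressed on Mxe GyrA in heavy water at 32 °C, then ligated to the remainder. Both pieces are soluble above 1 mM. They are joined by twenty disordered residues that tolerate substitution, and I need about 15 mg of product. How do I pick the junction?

The customary fear is precipitation at ligation concentrations, but your solubility figures answer that.

What remains is that an expensive precursor must carry a deliberately fragile bond through its entire manufacture. Fragility is seldom selective, so the easier the intended cleavage, the more may be lost to side reactions along the way.

For your fusion, the side reaction is hydrolysis during growth. Pick Lys, Arg or Gln from the standard rankings and you risk discarding up to about half of the deuterated domain in the chitin flow-through. Longer ligation won't bring it back.

Use a native Gly as the fragment's last residue, or put one in. Contrary to its billing, Gly can deliver good thioester yields while losing under about a tenth in the cell. Its record across labs is uneven, and heavy water may change the rates, so make a spare construct and check.

Begin in ordinary medium, expressing for six hours at 25 °C. Estimate the loss from fusion and free intein on a thiol-free gel, dividing each band by its mass. Cleave for at least 12 hours at room temperature using 200 mM MESNA in strongly buffered HEPES, pH 7.4, and trial-ligate near 1 mM. Repeat the gel on a small deuterated culture before committing the full volume.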